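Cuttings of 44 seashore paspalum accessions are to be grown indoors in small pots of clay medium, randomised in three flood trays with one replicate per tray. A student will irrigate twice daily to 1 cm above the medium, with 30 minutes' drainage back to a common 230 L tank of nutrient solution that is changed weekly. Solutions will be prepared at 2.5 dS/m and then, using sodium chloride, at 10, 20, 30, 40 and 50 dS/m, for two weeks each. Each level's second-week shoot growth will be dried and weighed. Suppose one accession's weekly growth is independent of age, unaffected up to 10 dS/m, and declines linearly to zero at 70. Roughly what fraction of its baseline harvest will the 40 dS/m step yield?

I'll start with the stated response. Growth falls from its full value at 10 dS/m to zero at 70, so at 40 it is (70 − 40)/(70 − 10), or one half. That holds provided the roots experience about the salinity that was prepared.

My first concern is that evaporation and transpiration remove water and leave salt behind. There are 132 small pots, which I'd roughly put at one to two square metres. Losing perhaps 2 to 3 mm daily indoors, they would use about 15 to 40 L a week from the 230 L tank. Even without topping up, the solution would finish at roughly 43 to 48 dS/m and average about 41 to 44, giving 0.43 to 0.48 of baseline. To bring growth down to a third, the weekly average would have to reach 50, which means losing well over a third of the tank each week. That seems unlikely for small, clipped, salt-stressed plants indoors.

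I also wonder about the medium. Treating irrigation salinity as root salinity works best in solution or sand culture, where little old solution is retained and few ions are bound. Clay holds water in its pores and exchanges cations, so it could lag behind each increase or accumulate salt between floods. Here, though, the pots are submerged above their surface and drained twice daily, which redissolves surface deposits and repeatedly mixes the pore water with a large reservoir. About fourteen floods precede the measured week, and the tank holds kilograms of salt, so I expect exchange and carryover to have largely settled by then. That first week also keeps most of the initial osmotic adjustment out of the harvest.

I therefore expect the 40 dS/m step to yield roughly half the baseline harvest, perhaps a few percentage points less if the tank is not topped up.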